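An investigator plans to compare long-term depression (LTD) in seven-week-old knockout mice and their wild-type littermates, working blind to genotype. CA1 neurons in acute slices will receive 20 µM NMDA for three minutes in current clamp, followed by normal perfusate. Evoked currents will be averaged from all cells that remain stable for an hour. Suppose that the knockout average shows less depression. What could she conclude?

Model answer: Observer bias is the familiar objection, but blinding answers it.

The weakness is that the treatment is left to fade, and only cells that outlast it are counted. A slowly departing stimulus can probably sustain a response that amplifies itself, pushing susceptible cells beyond recovery. Two groups may then be filtered differently before they are compared.

Here the likely amplifier is relief of magnesium block by depolarization, acting while NMDA remains in the slice. If the knockout makes cells more vulnerable, and the strongest responders are the ones lost, its survivors could show less LTD despite intact plasticity machinery. Other patterns of loss could conceal a difference. She can conclude only that the surviving cells differ, and cannot yet say that the gene is needed for normal LTD.

In young adult slices, this dose followed by washout alone irreversibly depolarizes some neurons, so she should give the exposure a definite end. Both genotypes should receive 100 µM APV, an NMDA receptor antagonist, for five minutes immediately after NMDA, in perfusate containing 1.3 mM magnesium and 1 mM ascorbate. LTD is still induced under these conditions. Each genotype also needs time-matched controls given APV alone, and a count of cells that fail to repolarize. If such failures are rare in both and the difference persists, it supports a role for the gene in LTD.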